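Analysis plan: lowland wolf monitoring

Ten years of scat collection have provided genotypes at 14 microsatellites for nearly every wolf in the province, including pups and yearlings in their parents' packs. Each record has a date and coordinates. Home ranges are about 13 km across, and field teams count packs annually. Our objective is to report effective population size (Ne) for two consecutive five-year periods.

Removing relatives over a generous distance seems cautious, since fewer siblings should raise sibship-based Ne. In a near-census, however, widening from 10 to 25 km can cut it by a third or more. We will therefore thin first-degree pairs only within 13 km before running COLONY, and check each period's estimate against its pack count, a rough demographic Ne. Because evidence for the drop is limited and its cause untested, we will also run 10 and 25 km alongside equally sized random subsamples. Differences between cutoffs will never be reported as trends.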